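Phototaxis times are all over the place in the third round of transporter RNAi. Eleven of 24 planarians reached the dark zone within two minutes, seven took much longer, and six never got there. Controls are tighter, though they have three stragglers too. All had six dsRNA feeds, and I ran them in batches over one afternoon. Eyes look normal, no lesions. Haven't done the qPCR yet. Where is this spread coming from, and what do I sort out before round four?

My best bet is uneven knockdown on top of ordinary assay noise, which the three control stragglers show you have. Before round four, I'd work through these in order.

1. Retest the same animals. Keep them in numbered wells and run three trials each, with rests between. Consistently slow worms point to biology, while shuffled rankings point to the assay.
2. Run qPCR on individuals, taking about four each of fast, slow, nonarriving and control worms, with primers outside the dsRNA region. If slow worms have less transcript, delivery is the likely cause, so color the food and record who eats. If knockdown is weak throughout, make fresh dsRNA or try another fragment.
3. Plot the existing times by batch. If they drift, check for lamp heating and changing daylight. Either way, interleave groups, score blind, match sizes and prior light exposure, and test about a week after feeding.
4. Film the runs. Slow but direct travel suggests a motor defect, whereas wandering at normal speed suggests a sensory one, which normal-looking eyes don't exclude.

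Keep the six nonarrivals in the analysis as censored observations at a fixed cutoff, and compare arrival curves. If knockdown is uniformly strong and the same worms stay slow, you probably have a partially penetrant phenotype, best confirmed with a nonoverlapping dsRNA.

If the transporter is glial, also try testing both groups before and right after 20 minutes of shaking (50 to 100 rpm) under direct light. Worms lacking glia can navigate almost normally when rested yet falter after sustained stimulation, though losing one transporter may not do the same.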